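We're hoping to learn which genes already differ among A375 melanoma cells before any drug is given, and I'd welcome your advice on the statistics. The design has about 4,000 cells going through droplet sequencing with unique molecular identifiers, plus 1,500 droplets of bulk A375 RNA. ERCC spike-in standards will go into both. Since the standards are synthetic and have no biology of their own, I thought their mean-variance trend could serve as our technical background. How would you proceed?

I would decide on the background only after seeing the bulk RNA droplets. Having no biology doesn't guarantee that a standard is measured like a gene. In some droplet experiments on evenly distributed RNA, the sample's genes show little beyond Poisson counting noise once droplet totals are taken into account, yet the ERCCs show an excess that can be large. Their trend then puts the background too high, which could hide modest differences among your cells. Other groups don't all get the same result, so your own control should decide.

First, record N_i, the sum of A375 counts without ERCCs, for each of your n bulk droplets. Don't skip this, because uneven totals are behind most of the seemingly excessive variance in raw control counts.

Second, take each transcript's counts, k_i, and compute M = Σk_i/ΣN_i, followed by V = ΣN_i(k_i/N_i − M)²/(n − 1). Do this for the standards too.

Third, graph V/M against the mean count, μ, with genes and standards in different colors. Read the graph at equal μ, remembering that Poisson noise gives a value of about 1.

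Fourth, choose the background. When everything is near 1, adopt V = M and keep the standards. When the standards alone are raised, set them aside and adopt V = M anyway, accepting that it can be slightly low for very abundant genes. When the genes themselves are plainly raised, fit V/M = 1 + φμ using only genes, so that φ estimates their extra noise.

Finally, calculate V/M in the melanoma cells and sort by it. A good fit to bulk RNA doesn't establish that every gene above the line is biologically variable, particularly as those droplets involve no lysis. See which hits withstand a tougher line, starting with the larger of 1 + 0.01μ and any curve you fitted. Take the genes that comfortably clear it into your follow-up work.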